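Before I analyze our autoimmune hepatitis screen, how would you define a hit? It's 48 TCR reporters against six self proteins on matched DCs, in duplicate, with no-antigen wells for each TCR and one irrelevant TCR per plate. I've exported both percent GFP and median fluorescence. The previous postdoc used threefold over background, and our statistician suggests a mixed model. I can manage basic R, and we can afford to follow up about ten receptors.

I'd use fold change plus an absolute increase, then rank the hits for retesting. Threefold alone rewards tiny backgrounds and penalizes high ones.

1. Use percent GFP, since the median misses responses in a minority of cells. Flag wells with fewer than about 500 live reporters.

2. Call a hit when both duplicates are at least threefold and five percentage points above that TCR's mean no-antigen value. Treat five as a starting point, and set it above the scatter in your negative controls before looking at candidates.

3. Discount responses where the same protein similarly raises the irrelevant TCR on that plate. Be suspicious of proteins that activate many unrelated receptors.

4. Rank receptors by the weaker duplicate's increase over background, favoring those selective for one protein. Plot a heatmap of all 48 by six, with the no-antigen values alongside.

5. Score high-background receptors as unresolved. If the DCs express a protein themselves, a real autoreactive TCR can fire without loading and miss the cutoff. Test these reporters alone and on unloaded DCs with HLA blockade or its isotype. If quiet alone and blockable, retest the proteins on matched monocytes or PBMCs, which may give less background. Blockade alone won't exclude alloreactivity or cross-reactivity.

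6. Take up to ten forward, using spare slots for those blockable receptors and convincing near misses. Confirm with a dose titration, fresh presenting cells, an independent protein preparation and HLA blocking.

This needs only basic R. A mixed model becomes worthwhile with repeat experiments or several DC donors, but with technical duplicates it's unlikely to change your top ten much.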